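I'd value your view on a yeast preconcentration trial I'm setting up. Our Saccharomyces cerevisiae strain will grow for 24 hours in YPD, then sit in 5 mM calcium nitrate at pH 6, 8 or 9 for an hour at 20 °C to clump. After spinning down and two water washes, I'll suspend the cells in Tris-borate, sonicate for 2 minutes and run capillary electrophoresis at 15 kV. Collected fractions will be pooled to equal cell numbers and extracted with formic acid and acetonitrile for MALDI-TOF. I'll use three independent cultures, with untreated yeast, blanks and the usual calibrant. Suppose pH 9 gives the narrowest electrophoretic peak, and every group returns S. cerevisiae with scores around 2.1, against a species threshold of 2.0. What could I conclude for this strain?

My first thought is whether calcium treatment could change the fingerprint enough to spoil identification. The spectrum comes mostly from abundant intracellular proteins, many of them ribosomal, while calcium acts mainly at the cell wall. An hour at 20 °C is unlikely to remodel that protein pool much, and the washes remove most free salt before extraction. Some peak intensities might shift, but a change that mattered would pull scores below 2.0. Treated and untreated cells all scoring around 2.1 answers that concern.

Next I wonder whether washing and sonication undo the clumping. They could break up loose flocs, but every group gets the same handling and running buffer. If that erased the pretreatment's effect, I would expect similar peaks, so a consistently narrower one at pH 9 suggests that something persists. Width alone won't tell me whether that is aggregation or a more uniform surface charge, but I don't need the mechanism to choose a condition. Recovering identifiable yeast from the fractions also argues against the peak being merely mineral precipitate.

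I would conclude that, for this strain, 5 mM calcium nitrate at pH 9 gives the sharpest electrophoretic focusing of the conditions tested, and that the procedure preserves species-level MALDI-TOF identification. I'd take pH 9 forward. Because the extracts contain equal cell numbers, similar scores are just what I'd expect. Putting a number on enrichment or an improved detection limit would take cell counts per collected volume or a dilution series.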